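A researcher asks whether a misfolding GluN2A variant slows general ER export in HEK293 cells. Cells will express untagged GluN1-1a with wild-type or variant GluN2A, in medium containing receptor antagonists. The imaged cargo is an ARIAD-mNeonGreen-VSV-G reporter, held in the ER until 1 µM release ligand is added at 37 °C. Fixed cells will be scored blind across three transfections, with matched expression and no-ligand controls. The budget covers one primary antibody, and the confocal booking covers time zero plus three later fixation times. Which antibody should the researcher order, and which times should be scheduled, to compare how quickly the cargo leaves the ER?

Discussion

Start with what the antibody must supply. The cargo is already visible through mNeonGreen, which survives formaldehyde fixation, so staining it adds little. An ER marker would require measuring a modest loss from a sprawling network that crowds the Golgi in small HEK293 cells. Surface staining would fold Golgi transit and delivery into the answer. A cis-Golgi marker such as GM130 outlines a compact destination just after export, allowing Golgi fluorescence to be expressed as a fraction of each cell's total.

Next, set the clock by the cargo. NMDA receptors leave the ER slowly, but the molecule being imaged is VSV-G. Once the ligand disperses the aggregates, which takes minutes, a reasonable working figure at 37 °C is about 3% per minute for ER exit and a similar rate for Golgi exit. Ignoring the short lag, that puts roughly 22%, 33% and 37% of the cargo in the Golgi at 10, 20 and 30 minutes. Halving the export rate gives about 12%, 19% and 23%, a readily measurable gap. By 60 minutes the comparison narrows to 30% against 24%, and by 90 it vanishes because the faster cells have passed more cargo onward. The informative samples therefore lie on the rising phase, and a five-minute release lag would leave them there.

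Finally, check whether anything else has a stronger claim on the antibody. Staining GluN2A would identify receptor-expressing cells, but cotransfected plasmids largely enter the same cells and expression is matched, so a few reporter-only cells would only slightly dilute a difference. Excitotoxicity could disturb trafficking and Golgi shape, but the antagonists address that, while the no-ligand controls reveal leakage before release.

The researcher should order an anti-GM130 antibody suitable for human cell immunofluorescence and fix at 0, 10, 20 and 30 minutes after adding ligand. Although the rates are approximate, this window is very likely to capture a substantial slowing, which would appear as a shallower rise in the Golgi fraction.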